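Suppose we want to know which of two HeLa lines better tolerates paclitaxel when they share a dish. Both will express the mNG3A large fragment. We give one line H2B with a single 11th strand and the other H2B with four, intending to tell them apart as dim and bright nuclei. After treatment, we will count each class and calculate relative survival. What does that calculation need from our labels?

It needs two distinguishable populations. With native strands, our supposedly bright HeLa nuclei will be only about a third brighter, so ordinary expression differences can assign survivors to the wrong line. We therefore rebuild each repeat, dropping Asp-Met-Met and adding one or two aspartates, with position 12 either left alone or made tyrosine. We compare these four-copy arrays with the native one against a co-expressed reference colour. Then we choose the brightest that does not aggregate, and pool the lines once their separately measured intensities are clearly distinct.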